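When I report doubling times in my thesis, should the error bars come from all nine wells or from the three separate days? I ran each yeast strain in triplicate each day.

Use the three days, so n = 3. Wells run on the same day are technical replicates that share a culture and conditions, and counting all nine as independent would overstate your precision.

1. Calculate a doubling time for each well by fitting the natural log of blank-corrected OD against time during exponential growth, then dividing ln 2 by the slope. Use the same OD window rule throughout.
2. Average the three wells to get one value per strain per day.
3. Report the mean and standard deviation of those three daily values. The SD shows how much the experiment varies, while a 95% confidence interval is better for showing uncertainty in the mean. With three days, that is the mean ± 4.30 standard errors.
4. Plot the three daily values as points, using a different symbol for each day so that consistent strain differences are visible.

Use the daily values for statistics too. If the strains ran side by side, use a paired t test for two strains, or ANOVA with day as a blocking factor for more, followed by Dunnett's test against your reference strain.

Your legend could read, "Doubling times are the mean ± SD of three independent experiments performed on separate days, each with three technical replicates."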